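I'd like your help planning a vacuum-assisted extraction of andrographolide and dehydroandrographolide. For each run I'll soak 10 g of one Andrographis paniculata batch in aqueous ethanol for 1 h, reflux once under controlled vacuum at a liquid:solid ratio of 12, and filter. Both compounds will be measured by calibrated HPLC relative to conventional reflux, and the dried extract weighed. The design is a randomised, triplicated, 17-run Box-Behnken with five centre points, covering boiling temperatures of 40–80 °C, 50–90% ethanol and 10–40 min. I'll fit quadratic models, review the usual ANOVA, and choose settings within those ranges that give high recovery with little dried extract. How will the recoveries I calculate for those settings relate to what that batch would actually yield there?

Expressing recovery against conventional reflux assumes that measurement errors cancel between the two extracts. With the same batch, analytes and HPLC calibration, they largely should. Reflux may extract incompletely or degrade some andrographolide, but it supplies one fixed denominator per compound. That can put recoveries above 100% without distorting either response surface.

Solvent loss would not necessarily cancel, because vapour is harder to condense at low boiling temperatures. A 10% volume loss would inflate concentration by about 11%. However, the usual practice of calculating mass from measured filtrate volume, or making up to a fixed volume, removes that error, and a chilled condenser keeps the ethanol composition steady.

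A quadratic fitted to three levels could also miss the true shape between tested settings. A serious error would require a sharp threshold or narrow peak, whereas solubility, diffusion and degradation should vary smoothly over these ranges. A plateau with time may be fitted imperfectly, but that shifts the nominal optimum more than the yield obtained there. The replicated centre allows a lack-of-fit test, and predictions are weakest only near the extreme corners, which a Box-Behnken design does not sample.

Given an adequate fit, the calculated recoveries should closely match what this batch actually yields at the chosen settings, roughly within a few percentage points, with slight optimism from selecting the best prediction. They represent recovery relative to conventional reflux at this scale, and a confirmation run at those settings should agree.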